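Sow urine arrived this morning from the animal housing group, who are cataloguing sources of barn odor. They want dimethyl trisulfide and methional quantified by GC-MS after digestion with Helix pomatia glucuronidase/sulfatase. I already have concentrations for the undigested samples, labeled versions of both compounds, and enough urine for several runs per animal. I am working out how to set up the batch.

I can't assume these compounds will stay level just because they lack obvious conjugation sites. In human urine, this treatment can lift them tenfold or more, enough to overrun a curve centered on untreated levels. That may not transfer to pigs, so I'll measure the rise first. I'll digest portions from several sows and spike afterward at one, ten and thirty times the untreated amount. Using readings within analyte-to-standard ratios of 1:5 to 5:1, I'll calculate each compound's increase. My batch spikes will be untreated concentration × aliquot volume × that measured increase.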